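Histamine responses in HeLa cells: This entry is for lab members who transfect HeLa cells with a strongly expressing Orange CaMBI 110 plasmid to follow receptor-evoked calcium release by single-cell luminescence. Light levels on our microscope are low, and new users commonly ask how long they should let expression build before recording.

1. Inspect fluorescence at high magnification daily after transfection. Excess sensor forms puncta, leaving cells fluorescent but barely luminescent and unresponsive.
2. Record as soon as diffuse cells in a spare dish respond measurably, because further waiting can lose cells.
3. Extend incubation only for faint, diffuse cultures. Replace punctate ones and image sooner, since more expression will not rescue them.
4. Exclude punctate cells before viewing responses, and report their share, because they depress averages.
5. Choose the day from your own counts, as the tentative four-day guide for virally transduced neurons may not transfer.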